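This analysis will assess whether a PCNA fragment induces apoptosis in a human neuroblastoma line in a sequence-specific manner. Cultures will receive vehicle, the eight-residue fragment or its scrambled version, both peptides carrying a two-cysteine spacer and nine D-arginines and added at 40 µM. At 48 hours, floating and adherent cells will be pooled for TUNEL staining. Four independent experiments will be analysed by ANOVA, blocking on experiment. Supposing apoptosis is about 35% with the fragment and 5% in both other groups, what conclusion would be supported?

TUNEL labels the free DNA ends that accumulate when apoptotic nucleases cut chromatin. Pooling floating and adherent cells keeps dying cells in the count after they detach. The scrambled peptide has the same composition, charge, spacer and delivery tag as the fragment, so comparing the two isolates the effect of residue order.

Membrane damage from 40 µM of an arginine-rich peptide could in principle kill cells and produce some labelling. However, that would also raise the scrambled group, which at 5% is no different from vehicle. General toxicity of the carrier therefore cannot account for the increase.

The ANOVA will treat each of the four experiments as a block, with fragment versus scrambled peptide as the main contrast, reported with its confidence interval. A difference of about 30 percentage points, or sevenfold, is large and should be readily detected with ordinary variation between experiments. The result would support the conclusion that the fragment induces apoptosis in this line in a sequence-specific manner at 40 µM and 48 hours.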